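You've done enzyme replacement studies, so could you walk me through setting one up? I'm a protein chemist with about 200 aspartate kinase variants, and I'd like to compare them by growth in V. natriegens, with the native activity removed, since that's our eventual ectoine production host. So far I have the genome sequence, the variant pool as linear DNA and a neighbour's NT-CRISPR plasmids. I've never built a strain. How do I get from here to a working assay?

I haven't done bench work myself, but I'd build a host whose only kinase can be switched off, insert each variant at one chromosomal site, and compare growth in minimal medium. Keep a kinase active throughout construction: cells need it to make diaminopimelate (DAP) for their walls, and added DAP doesn't seem to rescue V. natriegens, possibly because of poor uptake.

First, search the genome for every aspartate kinase, including thrA, metL, both standalone lysC genes, the ectoine cluster copy and any further homologues. ThrA and MetL also provide homoserine dehydrogenase, so preserve or restore that activity.

Practise one deletion with your neighbour, using their protocol and roughly 3 kb homology arms. Then insert a tightly regulated inducible kinase that lacks your guide targets and deletion arms, and delete the native kinases sequentially, supplying inducer, lysine, threonine and methionine (about 200 mg/L per amino acid). Verify by genome sequencing, and freeze each intermediate, since this organism keeps poorly in the fridge.

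Add homology arms, a selectable marker and one modest promoter and ribosome binding site to your variants by overlap PCR. Transform, collect a few thousand colonies on supplemented plates, and cure the editing plasmid, inducing throughout.

Pilot with wild-type, inactive and no-enzyme controls, washed into salted minimal glucose medium without inducer. If the negative controls keep growing, reduce the inducible copy's leakiness. Once the controls separate, grow three replicate pools for about ten generations and sequence before and after. Lower expression if all variants grow equally well.

Retest winners individually, including with excess lysine and threonine to probe feedback resistance, and measure ectoine, because growth may not predict production.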